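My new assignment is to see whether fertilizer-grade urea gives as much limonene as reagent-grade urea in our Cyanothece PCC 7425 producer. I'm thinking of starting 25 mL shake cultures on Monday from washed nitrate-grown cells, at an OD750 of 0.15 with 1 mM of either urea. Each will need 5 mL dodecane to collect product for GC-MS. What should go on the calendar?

The dodecane belongs on Thursday. Adding it on Monday, as I could with nitrate, would reduce growth and limonene in these dilute urea cultures, and I'd be comparing the two grades in needlessly stunted flasks. A 72-hour head start reduces the damage, possibly by letting the cells multiply or get used to urea first. It won't bring me above roughly half the nitrate yield, so reagent-grade urea is the right benchmark for the fertilizer. I'll inoculate Monday without solvent, add the 5 mL on Thursday, and compare total limonene per millilitre of culture.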